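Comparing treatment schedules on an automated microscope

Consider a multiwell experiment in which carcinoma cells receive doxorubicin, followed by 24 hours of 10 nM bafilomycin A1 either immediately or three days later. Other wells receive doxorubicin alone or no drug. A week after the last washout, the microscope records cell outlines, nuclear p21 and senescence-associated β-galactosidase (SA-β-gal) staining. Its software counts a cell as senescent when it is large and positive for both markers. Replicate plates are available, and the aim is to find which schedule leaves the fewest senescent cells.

First remove SA-β-gal from the software's definition. The stain depends on a lysosomal enzyme, and a day of bafilomycin can leave it nearly blank a week after washout, probably through lasting lysosomal disruption. Cells may remain enlarged and rich in p21, yet any rule requiring the stain will reject them. Both schedules could then appear to clear senescent cells that are still present.

Use the following procedure.

1. Sample and count every condition before the inhibitor, at washout and at the endpoint.
2. Label imaging wells with EdU for 24 hours and stain for p21. Set size and p21 thresholds from untreated cells, for example at the 95th percentile. Score the fraction that is enlarged, p21-positive and EdU-negative.
3. Harvest adherent cells from matching wells, fix in 70% ethanol, and stain with propidium iodide and RNase. Acquire at least 10,000 cytometer events on a logarithmic DNA scale, excluding doublets while retaining giant cells.
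4. Align histograms on the untreated G1 peak, which defines 2C, and apply identical 2C, 4C, 8C and 16C gates.
5. Divide cells above 4C by all intact single cells, then multiply by the cell count. Report both the polyploid fraction and the number per well, since delayed diploid regrowth can raise the fraction alone.
6. Corroborate with secreted IL-8 and VEGF per cell. Measure death too, as it can accompany raised IL-8.
7. Record SA-β-gal separately. It should broadly match the imaging score after doxorubicin alone. If only the stain collapses after bafilomycin, suspect interference.

Evidence for this effect comes mainly from one colon cancer line at one dose, and the recovery time is uncertain, so validate the score in your own cells. Ploidy is a proposed proxy that misses arrest at 2C or 4C, making imaging the better guide where polyploidy is scarce. Follow regrowth before calling any arrest permanent.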